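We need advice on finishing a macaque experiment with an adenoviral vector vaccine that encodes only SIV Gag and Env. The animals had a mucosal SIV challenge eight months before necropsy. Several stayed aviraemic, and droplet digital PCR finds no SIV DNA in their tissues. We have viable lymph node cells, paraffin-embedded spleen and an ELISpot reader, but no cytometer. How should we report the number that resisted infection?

Hold off on that number, because even digital PCR can miss an infection that was suppressed or cleared months ago. Your vector contains no nef, so Nef can mark challenge infection just as it does with a deletion vaccine.

1. Run IFN-γ ELISpot on every animal's node cells with overlapping Nef peptides, using replicate wells and a positive control. Subtract medium-only spots. Gag and Env responses cannot settle this question, since vaccination induces them.

2. Set the threshold with vaccinated, unchallenged animals and any pre-challenge cells. The approach has little validation, so these controls are your check on false positives.

3. Stain spleen for Nef, and have coded slides read alongside uninfected, vaccine-only and challenge-only sections. A negative slide does not cancel a T cell response.

4. Count aviraemic animals with repeatable Nef responses or staining as probably having controlled or cleared infection. Keep them apart from both viraemic animals and those negative on every test, and leave doubtful cases indeterminate.

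Avoid claiming that the trace-positive animals have replicating virus, or that the negative ones were certainly never infected.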